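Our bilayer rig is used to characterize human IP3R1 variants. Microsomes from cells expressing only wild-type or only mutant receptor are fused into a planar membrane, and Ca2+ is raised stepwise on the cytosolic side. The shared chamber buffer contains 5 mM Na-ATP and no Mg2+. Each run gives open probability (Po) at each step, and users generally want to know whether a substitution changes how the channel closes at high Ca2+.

Compare variants in Mg-free buffer containing 100 µM Na-ATP and 1 µM IP3, and keep the shared buffer as a second condition.

1. Prepare the low-ATP buffer first. Free ATP tunes Ca2+ sensitivity with an EC50 near 150 µM, so 5 mM is saturating and can make a defective channel close normally.
2. Add a suitable chelator, then calculate and measure free Ca2+ in both buffers. Removing ATP also removes Ca2+ buffering.
3. Step through 0.05, 0.2, 1, 10, 30, 100 and 300 µM free Ca2+. Low ATP shifts the curve rightward, so go higher if necessary and replicate most where wild-type Po falls.
4. Fit the rising and falling limbs separately. Higher Po on the falling limb with unchanged activation indicates selectively weakened inhibition.
5. Repeat at 5 mM ATP to learn whether the difference depends on ATP.
6. Confirm any difference at 10 µM IP3, keeping ATP low. Extra IP3 does not undo the masking.

Evidence for masking is limited to one site, so run both buffers for every new variant.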